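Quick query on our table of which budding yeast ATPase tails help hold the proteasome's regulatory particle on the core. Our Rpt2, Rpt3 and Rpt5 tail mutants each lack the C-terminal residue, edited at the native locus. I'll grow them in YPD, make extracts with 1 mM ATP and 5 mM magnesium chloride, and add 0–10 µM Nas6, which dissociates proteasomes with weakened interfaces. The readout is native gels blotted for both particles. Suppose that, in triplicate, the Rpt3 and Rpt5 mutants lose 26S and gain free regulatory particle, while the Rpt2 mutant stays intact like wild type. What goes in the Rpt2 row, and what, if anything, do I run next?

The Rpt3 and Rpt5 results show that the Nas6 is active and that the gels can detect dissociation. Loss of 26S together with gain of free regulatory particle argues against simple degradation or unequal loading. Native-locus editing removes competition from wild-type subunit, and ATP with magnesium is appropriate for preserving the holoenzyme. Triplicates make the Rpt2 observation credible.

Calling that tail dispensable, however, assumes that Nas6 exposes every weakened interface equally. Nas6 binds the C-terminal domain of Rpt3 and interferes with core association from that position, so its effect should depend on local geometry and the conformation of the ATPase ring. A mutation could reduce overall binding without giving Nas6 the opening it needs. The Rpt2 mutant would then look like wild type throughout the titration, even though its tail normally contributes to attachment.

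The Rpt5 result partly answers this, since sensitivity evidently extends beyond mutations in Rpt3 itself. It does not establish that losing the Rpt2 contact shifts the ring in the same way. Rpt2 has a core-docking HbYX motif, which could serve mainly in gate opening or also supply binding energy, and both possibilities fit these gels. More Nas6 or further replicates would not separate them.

When an HbYX tail docks, its terminal carboxylate pairs with a pocket lysine while the tyrosine and hydrophobic residue make their own contacts. Removing one residue disturbs the first interaction but may spare the others. Could the shortened Rpt2 tail therefore still be bound? The other mutants cannot answer that, since they use different pockets. This comes before any doubt about the probe, because no challenge can reveal the contribution of contacts that were never removed.

Whether Nas6 can detect a fully disabled Rpt2 tail had to be found by trial. It generally can: removing the whole motif leaves enough 26S to work with and gives some dissociation, though less than for Rpt3 or Rpt5. Support for this is qualitative, and why the single deletion escapes is unproven. Repeating the titration with that allele is the direct check.

Enter “No dissociation detected with the last-residue deletion; tail contribution unresolved” for Rpt2, as the present allele risks understating its role. Next, delete the complete three-residue motif at the native locus and rerun the Nas6 challenge with wild-type and Rpt5 mutant controls.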